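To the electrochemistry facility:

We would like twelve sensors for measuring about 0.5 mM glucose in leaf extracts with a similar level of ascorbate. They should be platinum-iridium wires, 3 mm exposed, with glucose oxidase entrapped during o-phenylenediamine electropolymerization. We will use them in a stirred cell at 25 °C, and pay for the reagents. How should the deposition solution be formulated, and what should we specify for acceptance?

Thank you for your request. You need a single layer to shut out one substance and generate a signal from another. Such a layer can be an excellent screen while containing little catalyst, so a recipe selected on screening alone may fail in use.

In your extracts, a film short of oxidase would let even slight ascorbate leakage rival the glucose current. You would overestimate glucose with sensors certified as selective.

The concentration to protect is the monomer's. Taking it from 300 down to 10 mM can make sensors around fiftyfold less sensitive, while blocking remains above 99%. The extra enzyme per monomer does not translate into loading, possibly because trapping depends on polymer precipitating.

We propose 300 mM monomer and 1 mg/mL enzyme, since five times as much enzyme is unlikely to add sensitivity. We would deposit at +0.7 V versus saturated calomel for 15 minutes. As the monomer effect is not consistent across laboratories, please allow for four trial wires each at 300, 100 and 30 mM. Measure their ascorbate and glucose currents at 0.5 mM each in your own cell, order the recipe with the lowest ratio, and make that ratio your acceptance test.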